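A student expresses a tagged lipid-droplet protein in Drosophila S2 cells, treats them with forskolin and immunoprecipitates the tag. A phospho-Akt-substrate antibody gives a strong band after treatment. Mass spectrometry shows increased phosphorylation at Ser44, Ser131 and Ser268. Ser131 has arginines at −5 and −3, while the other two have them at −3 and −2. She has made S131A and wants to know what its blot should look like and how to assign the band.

**1. Will S131A lose the induced band?**

Probably not. Ser131 is the only full Akt consensus match, but the antibody can also bind PKA-type sites lacking the −5 arginine. Ser44 and Ser268 both respond to forskolin, so expect a surviving band, perhaps fainter. Motif fit cannot predict its strength, and its survival would not show that Ser131 is unphosphorylated.

**2. How should she find the responsible sites?**

She should blot wild type and the single, double and triple mutants, with and without forskolin, dividing each phospho-signal by recovered protein. The retained fraction is the mutant's treated-minus-untreated value divided by that of wild type. Reaching background may well take all three substitutions. Because the evidence for this behaviour is limited and qualitative, her own panel must decide.

**3. What would a blank triple mutant establish?**

Provided the protein remains functional, it would implicate the set. Restoring each serine individually would show which ones the antibody detects. Confirming them on endogenous protein requires mutant-validated site-specific antibodies, and naming the kinase requires separate inhibitor or knockout experiments.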